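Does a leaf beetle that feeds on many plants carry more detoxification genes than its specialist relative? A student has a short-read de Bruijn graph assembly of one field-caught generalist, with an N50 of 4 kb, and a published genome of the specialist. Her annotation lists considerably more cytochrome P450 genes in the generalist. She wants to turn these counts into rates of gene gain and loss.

Counts depend on how reads became contigs. Let D be mapped bases divided by k-mer-estimated haploid size. A correctly assembled gene receives both alleles' reads, giving depth D and normal heterozygosity. Separated alleles each receive D/2 and show few SNPs. Two merged paralogs receive 2D and show extra SNPs. Shattered heterozygous assemblies can swell by half while losing genes, so raw counts mislead.

Before estimating rates, map the reads back, deduplicate, and compare each P450's depth with D and its SNP density with k-mer heterozygosity. If they disagree, reassemble with adjacent settings, recheck, and recount.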